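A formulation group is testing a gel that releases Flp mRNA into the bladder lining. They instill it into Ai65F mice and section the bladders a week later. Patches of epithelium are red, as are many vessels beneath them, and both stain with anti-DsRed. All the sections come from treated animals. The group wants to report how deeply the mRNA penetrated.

Question 1. Do the red vessels demonstrate deep delivery?

No. They are probably background, because Ai65F bladder vessels can express tdTomato without Flp.

Question 2. Why does the antibody not resolve this?

It detects tdTomato whatever caused its production.

Question 3. How should depth be measured?

Process bladders from Ai65F mice given empty gel, with equal reporter copies and identical staining and exposure. Measure depth using only labeling that those controls lack. Support for this background is limited, so if control vessels prove dark, investigate vascular delivery as real.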